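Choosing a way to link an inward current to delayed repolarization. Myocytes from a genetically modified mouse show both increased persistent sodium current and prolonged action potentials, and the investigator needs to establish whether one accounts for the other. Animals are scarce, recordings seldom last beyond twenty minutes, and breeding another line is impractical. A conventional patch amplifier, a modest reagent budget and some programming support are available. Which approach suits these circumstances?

I would block the persistent current acutely and use each cell as its own control. If block removes the difference in action potential duration between mutants and wild-type littermates, the current accounts for the prolongation. The littermates matter because normal cells also shorten, sometimes by a similar percentage.

Pace at 1 Hz and 35 to 37 °C, allowing about four minutes for baseline, four in 1 to 2 µM tetrodotoxin and six for washout. This gives only partial block and also reduces peak current, so monitor upstroke velocity and overshoot. In separate cells from the same hearts, check how close that dose brings persistent current to the wild-type level, using 500 ms steps from -120 to -20 mV and 30 µM tetrodotoxin to define zero. Start with about five mice per genotype and three to five cells each, and test the genotype by drug interaction with cells nested within mice. Include vehicle time controls, since drift can mimic a drug effect, and put the perfusion outlet beside the cell to save time.

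If tetrodotoxin compromises the upstroke, try eleclazine at 10 µM or GS-967 at 0.1 to 0.3 µM, although washout may be incomplete. Avoid ranolazine here. At 30 µM it can prolong mouse ventricular action potentials even while inhibiting persistent current, possibly by blocking potassium channels, so a failed rescue would not rule out your hypothesis.

Dynamic clamp is the best alternative if the pharmacology is ambiguous. Subtracting the modelled excess current from mutant cells and adding it to wild-type cells tests both necessity and sufficiency within seconds. An inexpensive microcontroller can do this if your amplifier has true current clamp, but expect weeks of setup, and it will not reproduce sodium loading. Action potential clamp is better for showing when the current flows, although it cannot establish causation alone.

Meanwhile, have your programmer add the measured current to a published mouse myocyte model to see whether it is large enough. If prolongation remains in real cells once the current is normalized, look next for reduced potassium currents.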